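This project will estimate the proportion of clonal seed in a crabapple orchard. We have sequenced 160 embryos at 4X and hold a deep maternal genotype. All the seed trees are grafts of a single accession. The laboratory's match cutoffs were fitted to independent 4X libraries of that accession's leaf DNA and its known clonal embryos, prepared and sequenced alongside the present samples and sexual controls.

**Choice of cutoffs.** Cutoffs can mislead when they are transferred between genotypes, because some mothers match their own DNA poorly at low coverage and their clones then appear outcrossed. Here the cutoffs come from the only maternal genotype in the orchard, under the same conditions as the embryos. We will use them unchanged.

**Scoring.** We will retain confident biallelic SNPs with at least 12 reads, thinned to one per kilobase. Match will be calculated separately at maternal homozygous and heterozygous sites, with at least 50 of each required.

**Classification.** Embryos passing both cutoffs will be called probable clones, although selfed unreduced eggs could also pass. Heterozygous failure alone will indicate selfing, and failure of both will indicate outcrossing. Homozygous failure alone will suggest an outcrossed unreduced egg or a genetically similar father.

**Reporting.** We will give the clonal proportion with a confidence interval, noting that each cutoff rejects about 5% of true clones by design. Borderline calls will be checked against flow cytometry of seed from this harvest.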